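At the very centre of an Arabidopsis shoot tip, a yellow fluorescent protein can look dim relative to its blue partner. In a hormone sensor, that should mean the hormone has triggered its destruction. But the dip also appears without the destruction tag, for unknown reasons, so signalling there gets overestimated.

Now take the calcium dye Fura-2, read as a ratio of signals from two excitation wavelengths. If one fades faster than the other, the ratio drifts while calcium stays still. The mechanisms need not be related for the logic to be shared: a reference cancels only what affects both measurements equally.

Let us carry that into a search for regulatory sequences.

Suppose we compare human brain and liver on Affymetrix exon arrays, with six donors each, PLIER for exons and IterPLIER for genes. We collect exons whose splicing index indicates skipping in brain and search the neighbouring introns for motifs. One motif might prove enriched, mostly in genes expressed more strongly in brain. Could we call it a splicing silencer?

Our exon is the yellow protein, and our gene estimate is the blue partner. Should the gene estimate climb further than the exon estimate for the same real increase, the exon appears to be left out. Our collection would fill with brain-enriched genes, and the motif might merely be common in those.

And IterPLIER does give larger changes than PLIER gives for exons, probably because it favours bright probesets. You get false skipping in up-regulated genes and false inclusion in down-regulated ones, so we cannot claim a silencer. We need no fitted baseline, as the microscopists do. Run RMA at both levels, verify that the index shows almost no correlation with gene fold change, and repeat the motif search on the rebuilt list.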